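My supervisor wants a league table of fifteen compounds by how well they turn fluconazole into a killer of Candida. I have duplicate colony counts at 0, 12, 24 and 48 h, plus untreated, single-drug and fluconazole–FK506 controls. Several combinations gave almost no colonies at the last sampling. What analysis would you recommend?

Most people would fit a slope to each curve and scale it to the FK506 control. That rewards speed, which does not tell you whether the population stays down. FK506, like cyclosporin A, can give strong early killing with fluconazole and still permit regrowth by 72 h. Your nearly empty plates could precede either outcome.

Run the cultures again from roughly 10⁵ CFU/ml, sampling daily for three full days. Spread washed cells on drug-free agar, including 100 µl undiluted, and keep the higher dilutions to the end.

Sort your table on log₁₀(initial CFU) − log₁₀(CFU at 72 h), marking values of three or more as fungicidal. Give equal rank to everything below detection, without calling it sterile. In separate columns, show the first day's kill and the log rise from the lowest count to the last.

We have little evidence on how widely such recovery occurs, so see whether both duplicates show it. If counts are still moving enough to swap places, sample for longer.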